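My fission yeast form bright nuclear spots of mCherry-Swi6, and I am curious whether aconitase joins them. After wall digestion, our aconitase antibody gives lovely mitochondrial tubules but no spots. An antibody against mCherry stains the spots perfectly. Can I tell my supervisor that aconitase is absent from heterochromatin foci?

Not yet. Both stains could look perfect while aconitase inside the foci remains invisible. This possibility is little studied, so test it directly.

Express GFP-aconitase without its mitochondrial import signal, keeping the epitopes, and apply your existing aconitase protocol with far-red detection. Find Swi6 foci enriched in GFP. Subtract background and divide focus by nucleoplasm intensity in green and far-red.

Matching enrichment lets you report your original result as "no detectable enrichment". Green foci without antibody enrichment, despite stained diffuse fusion, mean the assay is blind. Without green foci, it remains unvalidated.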